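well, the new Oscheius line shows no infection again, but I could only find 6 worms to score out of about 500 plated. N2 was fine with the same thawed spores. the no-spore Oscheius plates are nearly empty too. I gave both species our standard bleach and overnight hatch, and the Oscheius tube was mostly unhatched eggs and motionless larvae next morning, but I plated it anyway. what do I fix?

Fix the synchronisation first. Your Oscheius were mostly dead or unhatched before they met any spores, and the empty no-spore plates confirm it. The likeliest cause is that your standard bleach is too harsh for their eggs. Six survivors tell you almost nothing about susceptibility.

I'd skip bleaching next time. Let 50–100 adults lay on seeded plates for 4–6 hours, remove them, and add spores once the larvae hatch. For larger numbers, wash a healthy mixed plate, let the big worms settle and collect the small larvae from the top. Prepare N2 the same way.

If you need bleach for cleanliness, try half the exposure or half the hypochlorite, and wash four times promptly. Split those eggs between buffer and a seeded plate. Poor hatching in both points to bleach damage, while success only on the plate implicates the overnight in liquid, so hatch on food instead. Check again at 48 hours, as they may also simply be slower than N2.

Only add spores when most larvae are moving, and keep both controls. Score 50–100 worms at your usual time and again a couple of days later. If they are healthy and still uninfected at a higher dose, repeat with spores purified that day and never frozen, because thawed spores may infect N2 well yet fail in a barely susceptible host. If that also fails, the negative is believable, since some microsporidia that thrive in C. elegans don't infect Oscheius.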